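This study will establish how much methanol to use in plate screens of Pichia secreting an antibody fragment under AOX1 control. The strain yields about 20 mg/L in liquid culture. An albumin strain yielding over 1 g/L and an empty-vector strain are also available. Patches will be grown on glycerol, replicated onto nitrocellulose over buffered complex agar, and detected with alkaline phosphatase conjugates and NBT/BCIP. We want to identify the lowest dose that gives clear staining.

The empty-vector strain will define background. Albumin patches without methanol cannot serve this purpose, because a strong secretor can stain as darkly at 0% as at 1%. Partial derepression after glycerol, followed by hours of protein capture, probably saturates the stain. Support for this expectation is limited and visual, so our own methanol-free plates will check it.

All three strains will receive 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol, with the 0% plates incubated separately to exclude vapor. Cells will be washed off before staining. Development time will be fixed for each antigen.

Only the antibody fragment strain will determine the dose. We expect its signal to emerge at roughly 0.05–0.2%, and will select the lowest concentration giving even staining clearly above background.

Uniformly dark albumin patches will not invalidate a run. Stained empty-vector patches will prompt checks for endogenous phosphatase and nonspecific antibody binding. Before reporting equal expression at any two doses, we will compare serially diluted supernatants from cultures of matched density by Western blot.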